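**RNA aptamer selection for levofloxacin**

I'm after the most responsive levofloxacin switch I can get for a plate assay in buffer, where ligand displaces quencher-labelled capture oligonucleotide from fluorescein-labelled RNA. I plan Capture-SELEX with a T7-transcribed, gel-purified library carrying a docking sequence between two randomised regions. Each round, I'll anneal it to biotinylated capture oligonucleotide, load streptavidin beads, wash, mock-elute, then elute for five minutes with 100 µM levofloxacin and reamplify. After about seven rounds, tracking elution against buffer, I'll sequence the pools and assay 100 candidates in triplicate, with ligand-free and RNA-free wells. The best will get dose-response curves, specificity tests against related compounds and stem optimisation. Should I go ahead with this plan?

The first consideration is whether selection rewards the behaviour that the final assay needs. Capture-SELEX recovers RNA that leaves a complementary oligonucleotide when free ligand is added, which is essentially the event that separates fluorescein from its quencher. The usual danger of obtaining tight binders that never switch is therefore small, and levofloxacin needs no tether that could obscure part of it.

Weakly docked sequences could enrich by falling off unaided. Washing and mock elution remove many of them, comparison with buffer shows whether enrichment is ligand-dependent, and ligand-free wells expose leaky candidates. The five-minute elution also favours prompt release. A constant 100 µM ligand concentration applies limited pressure for very high affinity, but responsiveness also depends on background and signal gain. Screening 100 candidates, then measuring dose responses and tuning stems, addresses those properties directly.

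Levofloxacin's own properties deserve attention. It fluoresces, but is excited mainly in the ultraviolet and absorbs very little near 490 nm, where fluorescein is excited. Direct interference and inner filtering should be slight, and RNA-free wells would reveal added background. It also binds magnesium, yet 100 µM ligand could sequester only a small fraction of the millimolar magnesium typical of RNA selection buffers. That concentration is similarly unlikely to shift a buffered pH enough to alter fluorescein, or to melt duplexes generally.

Without counter-selection, the winners may recognise other fluoroquinolones. The aim, however, is a strong response in buffer, and the specificity tests will characterise cross-reactivity. Adding counter-selection could discard the most responsive sequences. Differences between bead-bound and labelled constructs may also reorder candidates, but they are ranked in the final assay format.

Go ahead as planned. No selection guarantees an excellent switch, and seven rounds is only a rough target, but it is fairly unlikely that any of these risks would defeat the approach or mislead the ranking.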